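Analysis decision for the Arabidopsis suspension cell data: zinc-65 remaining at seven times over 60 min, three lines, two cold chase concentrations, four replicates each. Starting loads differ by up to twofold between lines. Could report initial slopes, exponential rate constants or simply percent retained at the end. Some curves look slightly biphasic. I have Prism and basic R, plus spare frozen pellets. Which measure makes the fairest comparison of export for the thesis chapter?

I'd use percent retained at 60 minutes, normalized to each replicate's own time zero, and show the full curves. It adjusts for loading without assuming a curve shape.

1. Analyze it in Prism by two-way ANOVA with line, chase concentration and their interaction, matching samples split from one culture. Report differences with 95% confidence intervals.
2. As a secondary measure, fit log fraction remaining against time after the fast phase, using one window throughout. This rate constant is better if the early drop differs between lines, since that may be cell wall zinc.
3. Skip raw initial slopes, which scale with load, and double exponentials, which seven points won't constrain.

Plot retention against starting load to check for saturation. Use the pellets for total zinc by ICP-MS only if the two appear related, or if a line retains more label at the higher chase. Cold zinc buildup might then be slowing label loss, so if total zinc has soared, compare lines at the lower chase.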